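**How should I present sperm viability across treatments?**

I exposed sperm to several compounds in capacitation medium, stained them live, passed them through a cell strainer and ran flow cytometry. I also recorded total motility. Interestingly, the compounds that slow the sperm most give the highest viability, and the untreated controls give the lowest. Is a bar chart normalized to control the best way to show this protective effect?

That chart would probably credit your compounds with protection they never provided. Actively moving sperm form clumps in this medium, and your strainer and gate remove them, leaving an excess of dead cells. Controls can lose 20–30 points of apparent viability this way, with total acrosome reaction exaggerated too. Anything that halts movement returns living sperm to the count.

You can test this with your existing files. Is control viability well below control motility? Does the gated share of events climb as motility drops? Either suggests agglutination. A high gated share alone proves little, since a whole clump registers once.

For the repeat, use an amine-reactive fixable viability stain for 30 minutes and fix in 2% paraformaldehyde. Only afterward is it safe to separate the cells. Wash, give them 10 minutes in 1% Triton X-100 (the high concentration is intentional), wash, and run them in Accumax. Plot viability next to motility, which it should now approach or exceed. Support is limited to short stallion incubations, so confirm that agreement in your own system.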